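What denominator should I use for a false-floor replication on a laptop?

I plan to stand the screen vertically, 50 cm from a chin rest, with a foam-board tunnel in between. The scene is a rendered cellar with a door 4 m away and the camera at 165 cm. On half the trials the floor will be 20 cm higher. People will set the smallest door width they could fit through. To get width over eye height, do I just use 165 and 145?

Use those for one ratio, and measure each person's denominators for a second. Your numbers describe what people experience only if they feel their eyes are level with the vanishing point. In a rig like yours they can be way off in either direction. Their eye level also follows the floor upward, so your 20 cm might take only around 10 to 15 cm off their subjective eye height.

Once the width trials are over, keep them on the chin rest and show a 90 cm door. Ask them to put a thin horizontal line where their eye level seems to be. Get ten settings per floor, five starting at each screen edge, in random order. Mix in blank screens to catch bias that has nothing to do with the cellar.

Measure from the door's base on screen up to the mean setting, remembering that the base moves with the floor. Multiply by door distance over screen distance, which for you is 400/50 = 8. That's subjective eye height. Log the offset from the vanishing point separately, then publish both ratios with confidence intervals on the within-person floor effect.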